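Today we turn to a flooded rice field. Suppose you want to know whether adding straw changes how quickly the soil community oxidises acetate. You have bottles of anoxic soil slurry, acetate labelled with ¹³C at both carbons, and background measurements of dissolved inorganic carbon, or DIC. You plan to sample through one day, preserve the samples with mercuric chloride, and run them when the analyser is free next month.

What happens in those vials during that month? You hope nothing does, but even about 4 mM mercuric chloride may leave cells respiring. Sulfide and organic matter can bind mercury, although the cause and frequency of failure are unsettled. Survivors turn leftover acetate into labelled CO₂. In early samples that flattens your slope, and in late samples it steepens it.

So you need a separate record of how much acetate had gone when you sampled. At every time point, including zero, withdraw 5 ml and replace it with nitrogen. Freeze 2 ml at once, unpoisoned, at −20 °C or colder. Remember this step above all, because you cannot do it afterwards.

Seal the other 3 ml in a nitrogen-flushed, gas-tight vial with at least 50 µl of saturated mercuric chloride, and treat it as hazardous waste. Filtering both portions at 0.2 µm and refrigerating the vials are sensible, but guarantee nothing.

Next, measure labelled and unlabelled acetate in the frozen portions by gas chromatography–mass spectrometry, with matrix-matched standards. Acidify each vial with 50 µl of 20% phosphoric acid and measure ¹²CO₂ and ¹³CO₂. The excess ¹³C is the DIC concentration times the difference between the sample and natural ¹³C atom fractions.

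Now compare the two records. Each acetate carries two labels, so the excess cannot be more than twice the fall in labelled acetate. Lose 10 µM, and you can explain 20 µM at most. At time zero, expect almost none. Reject and report any vial over its limit by more than the combined measurement error. Falling short is normal, since carbon also goes elsewhere, so small failures can slip through.

Regress the remaining values against time, allowing for withdrawals, headspace CO₂ and slurry dilution, and divide by the labelled fraction of the acetate pool.

Finally, test your dose before the real run. Add label to poisoned water from live slurry, and analyse some immediately and some after a month. If the excess grows, improve fixation or shorten storage.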